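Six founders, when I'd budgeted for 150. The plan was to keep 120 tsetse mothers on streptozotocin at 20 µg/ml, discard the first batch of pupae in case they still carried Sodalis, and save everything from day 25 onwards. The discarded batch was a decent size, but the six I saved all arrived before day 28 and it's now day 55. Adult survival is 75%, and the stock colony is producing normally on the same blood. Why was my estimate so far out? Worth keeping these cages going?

Your estimate assumed continued fertility, but the treatment has probably sterilised the mothers. At 2.5 to 20 µg/ml, expect at most one larva each, so you discarded nearly your whole yield.

1. Most likely, their ovaries have atrophied. This appears to be direct toxicity, since it happens with Wigglesworthia intact.
2. Less likely, you knocked out Wigglesworthia, which supplies essential B vitamins. If so, supplement with about 1% yeast extract.

Dissect five mothers alongside stock females, checking insemination and running bacteriome qPCR. Normal Wigglesworthia with shrunken ovaries supports the first cause, while depletion suggests the second.

Recovery is unlikely, so keep just 20 on drug-free, supplemented blood for three weeks. Breed your six, screening for both symbionts.

Restart now with newly emerged females on 0.5 µg/ml at every feed, which preserves fertility and gives Sodalis-free offspring in G. m. morsitans. For other tsetse, pilot around that dose through two cycles. Keep and screen every batch, since even the first may contain usable founders.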